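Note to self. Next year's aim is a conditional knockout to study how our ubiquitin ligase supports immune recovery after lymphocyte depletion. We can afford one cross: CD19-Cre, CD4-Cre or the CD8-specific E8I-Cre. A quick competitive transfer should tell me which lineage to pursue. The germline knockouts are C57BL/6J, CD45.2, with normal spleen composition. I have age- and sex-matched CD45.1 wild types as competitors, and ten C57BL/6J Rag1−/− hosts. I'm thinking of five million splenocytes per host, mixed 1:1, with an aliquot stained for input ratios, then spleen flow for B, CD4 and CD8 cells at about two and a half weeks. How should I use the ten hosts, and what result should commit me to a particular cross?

Five million splenocytes should supply enough of all three lineages, and normal knockout spleen composition means their starting ratios should be close. The stained aliquot lets me correct each separately. Rejection is unlikely with matched sex and background, but the CD45.1 strain may compete differently regardless of the ligase, which input correction cannot reveal.

After injection, cells can settle in spleen, enter lymph nodes or move into tissues. A ligase that alters homing receptor turnover could deplete knockout cells from spleen while they accumulate elsewhere. Spleen alone would make that look like failed recovery, and I could spend my only cross on redistribution. Nodes from the same animals would expose the likeliest version cheaply.

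By two and a half weeks, T cells should have expanded, partly in response to commensals, while serious colitis is unlikely this early with regulatory cells included. B cells divide less, so their ratio will mostly reflect persistence. At staining, host cells share CD45.2 with the knockout, but Rag1-deficient mice lack mature lymphocytes of these lineages, so ordinary TCRβ and CD19/IgM gates should exclude them.

The result then has to match a driver. CD4-Cre acts in double-positive thymocytes and deletes in both T lineages, whereas E8I-Cre isolates the CD8 contribution.

I will give five hosts the knockout mixture and five a wild-type CD45.2 mixture with the same competitors, and count pooled lymph nodes alongside every spleen. I will commit on a consistent, roughly twofold deficit against the control mixture, after input correction, in both sites. A deficit confined to B cells selects CD19-Cre, one confined to CD8 cells selects E8I-Cre, and one involving CD4 cells, with or without CD8 cells, selects CD4-Cre. A flat result, or splenic loss offset by nodal gain, commits me to nothing. I am reasonably confident this will identify a large defect in mature cells, though it leaves recovery from marrow and thymus untested.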